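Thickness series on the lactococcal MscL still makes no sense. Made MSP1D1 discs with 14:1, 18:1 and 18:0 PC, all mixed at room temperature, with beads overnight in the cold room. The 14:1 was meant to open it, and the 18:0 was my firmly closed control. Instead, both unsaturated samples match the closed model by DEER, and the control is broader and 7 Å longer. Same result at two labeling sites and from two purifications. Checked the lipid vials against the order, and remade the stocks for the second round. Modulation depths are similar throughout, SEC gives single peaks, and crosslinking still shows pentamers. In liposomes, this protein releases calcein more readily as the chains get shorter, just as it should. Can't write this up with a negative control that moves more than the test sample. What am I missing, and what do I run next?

My control is probably my expanded sample. 18:0 PC melts at about 55 °C, and discs assembled from it far below that can shift MscL into flattened, expanded states, contrary to the liposome trend. The mechanism is unproven, but too few lipids stretched across the belt's fixed area may generate tension. This is E. coli MscL behavior, so I still need to exclude distorted pentamers in mine.

The closed 14:1 is a separate, reasonable result. Thinning lowers the opening threshold, consistent with the calcein data, but MscL generally still needs tension. MSP1D1 may also blunt thickness differences.

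First I'll compare the existing DEER against an expanded model and detergent-solubilized protein. Then I'll run a phosphate assay and quantitative gel on all three SEC peaks, in phosphate-free buffer, for lipids and MSP per pentamer. Less lipid in 18:0 with two MSPs would fit tension, while normal content points to gel packing. To confirm, I'll compare 18:0 and 18:1 by cryoEM, classifying without symmetry and looking for flattened side views and wider pores. I'll keep the assembly unchanged, since warming or extra lipid might weaken the effect, and call the state expanded rather than fully open.

Either way, 18:1 becomes my closed control. For a thicker point I'll use 20:1 or 22:1 PC, keeping 22:1 at room temperature through the bead step because it melts near 13 °C.

For an open reference, I'll try lyso-PC in liposomes, titrating toward 30 mol% and confirming opening by calcein release against protein-free vesicles. If 14:1 stays closed in larger MSP1E3D1 discs too, I'll write that short chains alone don't open this channel in discs.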